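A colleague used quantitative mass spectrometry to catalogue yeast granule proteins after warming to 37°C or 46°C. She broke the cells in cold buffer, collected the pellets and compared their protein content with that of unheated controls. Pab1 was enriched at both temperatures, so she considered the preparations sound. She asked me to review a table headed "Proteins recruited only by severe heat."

The heading overreaches, because the spectrometer sees only what survives extraction. Proteins recruited by mild heat can detach during lysis even while Pab1 pellets, making stability look like recruitment.

She should repeat the preparation with half of each culture crosslinked immediately after stress: 1% formaldehyde for one hour on ice, then 0.1 M glycine, before lysis. After reversing the crosslinks, she should measure enrichment over fixed unheated cells and confirm that Pyk1 remains soluble. This recovery is not widely tested, so any candidates it adds need checking for foci by microscopy.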